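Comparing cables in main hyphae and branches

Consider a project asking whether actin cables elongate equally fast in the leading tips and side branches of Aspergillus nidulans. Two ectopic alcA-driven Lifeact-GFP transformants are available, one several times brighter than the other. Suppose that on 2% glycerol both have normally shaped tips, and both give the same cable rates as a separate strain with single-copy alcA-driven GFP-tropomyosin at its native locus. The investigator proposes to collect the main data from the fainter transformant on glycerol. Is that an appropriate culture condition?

The telling detail is that rates match an independent reference at two clearly different brightness levels. Together with normal tips, this is the condition under which glycerol may be kept for Lifeact dynamics.

Such agreement cannot be taken for granted. Ectopic alcA-driven Lifeact can reach levels on glycerol that stabilize cables and reduce their speed about sixfold, without any change in colony size. The usual first response is to lower expression with 2% threonine plus 0.01% glucose.

If excess probe were slowing the cables in this project, however, the Lifeact strains should lag behind the reference, or the brighter should lag behind the fainter. Neither does. It also matters that tropomyosin is imaged in a separate strain. Two labels within one cell can agree simply because they decorate the same stabilized cables, whereas these reference cables have never been exposed to Lifeact.

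Changing the medium would thus sacrifice signal with no distortion to correct. The investigator should keep the fainter transformant on 2% glycerol, record both kinds of tip every 100–200 ms for 30–60 s, and compare the cables that remain in focus.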